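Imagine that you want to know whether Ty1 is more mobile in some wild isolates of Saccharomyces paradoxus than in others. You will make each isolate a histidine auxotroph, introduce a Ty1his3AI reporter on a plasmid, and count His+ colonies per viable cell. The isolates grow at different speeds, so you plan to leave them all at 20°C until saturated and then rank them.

Now, what does that plan assume? It assumes that a culture keeps a faithful count of its past events. In laboratory S. cerevisiae of the BY4741/BY4742 background, with one chromosomal reporter, that can fail. The apparent rate can drop about sixfold between mid-exponential and early stationary phase. Regrow density-fractionated stationary cells overnight at 30°C, and their His+ fraction can shrink too. We don't know why, or whether the higher reading is nearer the truth.

You have another species and a plasmid, so for you this is only a possibility. Fortunately, guarding against it is cheap. Start at 5,000 cells/mL at 20°C, maintain plasmid selection, and let each isolate reach the same mid-exponential density. Then plate immediately and report the doublings.

If you want to rely on saturation, check two contrasting isolates first. Measure replicates during mid-exponential growth, at saturation, and after overnight regrowth at 30°C. If frequencies hold, rise as expected, or fall equally, a standardized saturation harvest will serve for ranking. If they fall unequally, rank the directly plated growing cultures.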